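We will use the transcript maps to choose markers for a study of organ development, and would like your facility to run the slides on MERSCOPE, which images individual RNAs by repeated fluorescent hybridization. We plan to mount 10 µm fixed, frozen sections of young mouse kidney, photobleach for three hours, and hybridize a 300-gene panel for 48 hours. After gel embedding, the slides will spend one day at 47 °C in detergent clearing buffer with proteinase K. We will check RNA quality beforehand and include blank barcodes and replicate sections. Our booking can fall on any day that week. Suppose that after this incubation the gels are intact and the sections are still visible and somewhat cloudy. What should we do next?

Cloudiness means that something in the sections is still scattering light, most likely residual protein and lipid. MERSCOPE needs to resolve faint single-molecule spots over many rounds, and haze that obscures a spot in a few images can make its barcode unreadable. One day can clear a soft tissue such as brain, but fixed kidney has crosslinked basement membranes around every tubule and glomerulus, so slower digestion is plausible even in young animals.

Could the existing safeguards make imaging acceptable anyway? Photobleaching reduces autofluorescence but does not remove scattering material. Blank barcodes estimate false calls, not missed transcripts, and replicate sections would share the same problem. If some structures clear more slowly than others, uneven detection could look like regional expression, which would directly mislead marker selection.

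Would waiting lose the signal? The RNA is anchored in the gel, so removing more protein should not release it, and intact gels give me no reason to suspect detachment. Heat is the more credible risk, since prolonged incubation at 47 °C promotes RNA degradation. Proteinase K and detergent still work at 37 °C, where samples can remain for several days. The flexible booking makes that delay inexpensive.

I also consider whether the slides need harsher treatment or replacement. Moderate cloudiness after only one day suggests unfinished digestion, and it is too early to conclude that the tissue will not clear. Because proteinase K gradually digests itself, replenishing it is a sensible way to keep the process moving.

My recommendation is to hold off imaging, transfer the slides to fresh clearing buffer with proteinase K, and continue at 37 °C. Keep the dishes sealed and humidified, and inspect them daily for transparency and gel lifting. I think another one to three days will probably suffice, though the exact time is uncertain. Take a slot later in the week and run the slides once the sections are transparent.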